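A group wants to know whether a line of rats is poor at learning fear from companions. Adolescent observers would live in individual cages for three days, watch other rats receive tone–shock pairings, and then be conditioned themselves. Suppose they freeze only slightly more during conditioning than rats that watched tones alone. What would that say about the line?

**Would this establish poor social learning?**
No. Two days alone reduces freezing in young, previously isolated C57BL/6J mouse observers, mainly during direct conditioning. In rats, that is a risk to check.

**How could they check?**
Randomize cages from one cohort to group or single housing, give all clean cages, and run both with shock-witnessing and tone-only observers, below ceiling. A drop mainly among shock witnesses means a reduced observational boost. Equal drops mean a general effect.

**How should they assess the line?**
They should use observers kept with cagemates, separated only briefly for procedures.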